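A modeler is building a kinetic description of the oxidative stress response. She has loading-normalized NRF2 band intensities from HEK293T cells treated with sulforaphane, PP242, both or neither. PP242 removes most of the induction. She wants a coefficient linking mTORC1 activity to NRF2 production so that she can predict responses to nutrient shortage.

Define induction I as NRF2 with activator minus NRF2 without. A drug scales it through mTOR by m and through other targets by u, so I(drug)/I(vehicle) = m × u. Neither replication nor NRF2's short half-life separates these factors.

Matching phospho-S6K and phospho-4E-BP1 suppression with chemically distinct Torin1 preserves m while changing u. If Torin1 spares induction, m is probably near one and PP242's block is probably off-target.

HEK293T induction can indeed survive Torin1, rapamycin and starvation. Results differ between laboratories, so measure all three before fitting any coefficient.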